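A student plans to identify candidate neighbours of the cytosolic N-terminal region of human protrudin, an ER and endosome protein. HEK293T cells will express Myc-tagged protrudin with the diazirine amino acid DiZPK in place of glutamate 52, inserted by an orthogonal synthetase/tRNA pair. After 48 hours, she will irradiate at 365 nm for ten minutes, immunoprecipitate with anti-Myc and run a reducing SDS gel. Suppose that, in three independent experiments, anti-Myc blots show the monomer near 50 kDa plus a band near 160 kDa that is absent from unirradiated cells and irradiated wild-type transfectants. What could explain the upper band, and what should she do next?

A band that needs both light and the DiZPK construct, and survives reducing SDS treatment, points to a covalent link formed by the diazirine. Her controls argue against ordinary aggregation and against UV damage alone. The shift suggests roughly 110 kDa of added protein, although branched products migrate irregularly.

One concern is that replacing glutamate 52 could misfold or mislocalise protrudin. To invalidate the approach, that single change would have to redirect much of the protein, which is unlikely because its membrane segments and other targeting regions remain intact. It could weaken a local contact, but that would mainly cost her a partner. Chains that terminate at the amber codon contain no DiZPK and cannot form the crosslink.

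The added mass could also be more protrudin, which self-associates. However, a dimer should run nearer 100 kDa, and a trimer needs two crosslinks, so it would normally come with a stronger dimer band. A lone band at 160 kDa favours a different protein, although an unusually slow dimer remains possible.

The likeliest explanation is therefore protrudin crosslinked to a neighbour of roughly 110 kDa near residue 52. She should scale up the immunoprecipitation, wash stringently, and excise the band for tryptic digestion and LC-MS/MS, alongside the same gel region from both controls. Proteins enriched in the irradiated DiZPK sample become her candidates, with size as a loose guide. She can then confirm that an antibody to a candidate detects the UV-dependent band, and that knocking the candidate down weakens it. This would establish proximity in transfected cells, after which she can test the association with wild-type protrudin at native levels.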